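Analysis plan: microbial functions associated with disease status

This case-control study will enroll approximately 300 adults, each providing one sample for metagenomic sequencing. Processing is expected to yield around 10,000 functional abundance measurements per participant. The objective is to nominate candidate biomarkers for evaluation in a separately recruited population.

**Ranking.** Participants will be partitioned into training and test sets ten times. Normalized Gini importance will be averaged over 20 random forests per partition, with distinct seeds and validation subsets. This metric is prespecified because unanimous selection demands consistent ranks. SHAP may yield a smaller or empty consensus with no warning from predictive performance.

**Selection.** Features ranked above the knee, defined as the greatest drop below the chord of the descending importance curve, will enter the next round, to a maximum of five. Each round's report will list features chosen in ten, at least eight, and at least one partition.

**Stopping.** The round with the highest median AUC will be provisional. A very small consensus will trigger review of preceding rounds, since readily separable classes allow informative features to be removed unnoticed.

**Verification.** As support for Gini is inconsistent across laboratories, the analyst will compare its selection frequencies with SHAP's on these partitions. The consensus should plateau as partitions accumulate, and test AUC should remain near the full model's. Final performance will be estimated in the separate population.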